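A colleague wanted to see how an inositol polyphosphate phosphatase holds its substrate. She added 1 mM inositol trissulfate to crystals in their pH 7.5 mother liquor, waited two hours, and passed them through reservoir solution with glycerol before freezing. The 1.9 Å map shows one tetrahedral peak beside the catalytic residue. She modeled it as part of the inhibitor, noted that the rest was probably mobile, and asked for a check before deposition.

The model should not be deposited as a complex. A single tetrahedral peak suggests free phosphate or sulfate, and nothing yet shows that the inhibitor binds at pH 7.5. Such mimics can be about a hundred times less potent after a shift of 2.5 pH units, even while the true substrate still binds. Her ligand-free cryoprotectant could also have removed whatever had bound.

Her priority is an IC50 series at one substrate concentration, running from pH 7.5 to well past the activity optimum. She should then move crystals to whichever tolerable pH gives the strongest inhibition. The soak should be freshly made, with buffer around 0.6 M to hold the pH and nearly as much inhibitor as will dissolve. About 10–25 minutes is a reasonable first try. The freezing solution needs the same pH, buffer and inhibitor level.

She should build the ligand only when omit density covers the ring and its substituents. This behavior is not established for every phosphatase, and tight inhibition at 7.5 would mean she can keep that pH.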